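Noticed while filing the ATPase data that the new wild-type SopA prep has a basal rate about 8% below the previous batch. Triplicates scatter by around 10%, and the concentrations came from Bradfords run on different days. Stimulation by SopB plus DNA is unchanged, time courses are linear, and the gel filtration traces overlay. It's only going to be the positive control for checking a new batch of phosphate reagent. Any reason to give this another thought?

No, the prep is fine to use. An 8% difference is within your triplicate scatter, and Bradfords run on different days can easily disagree by that much, which feeds straight into the specific activity. Unchanged stimulation, linear time courses and overlapping gel filtration traces all say the protein is behaving as before. File it as equivalent to the previous batch within assay error.

For the reagent check, the absolute rate hardly matters, because you can compare both batches on the same samples:

1. Run a phosphate standard curve in your reaction buffer with the new reagent, and with the old one if you have any left.
2. Include buffer-only and ATP-without-enzyme blanks, which separate reagent background from phosphate contributed by the ATP.
3. Split samples from one SopA reaction with SopB and DNA between the reagents, since the stimulated rate gives the clearest signal.

If it's an acidic reagent such as malachite green, keep the development time the same throughout, because ATP slowly hydrolyses in acid. Similar blanks, standard slopes and calculated rates, within your usual scatter, mean the new batch is ready to use.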